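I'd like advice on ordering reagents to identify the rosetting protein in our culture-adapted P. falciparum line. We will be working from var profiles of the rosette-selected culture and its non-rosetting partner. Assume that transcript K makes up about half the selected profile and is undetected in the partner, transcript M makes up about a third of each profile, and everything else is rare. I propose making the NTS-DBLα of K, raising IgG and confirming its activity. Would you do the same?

Yes, go ahead with K. The choice gets harder when several abundant transcripts are enriched in the rosetting culture. Then the exclusive one can mislead, even if its antibody stains nearly all mature infected cells, because the adhesin may be a variant transcribed at a low level in the partner. That is known from one cultured line.

Your M is equally well represented in both cultures, so it doesn't track rosetting. That leaves one dominant enriched transcript, and in other lines the exclusive transcript does encode an erythrocyte-binding variant. You have no need to order a parallel set of reagents for M.

Do the confirmation you intended. Stain live infected cells from both cultures. Incubate the K domain with uninfected erythrocytes at 100 µg/ml for one hour on ice, detect it with its IgG, and read by flow cytometry beside known binding and non-binding domains. Test rosette disruption against irrelevant and non-immune IgG, remembering that failure to block would not by itself overturn a positive binding result. Place the order for K alone.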